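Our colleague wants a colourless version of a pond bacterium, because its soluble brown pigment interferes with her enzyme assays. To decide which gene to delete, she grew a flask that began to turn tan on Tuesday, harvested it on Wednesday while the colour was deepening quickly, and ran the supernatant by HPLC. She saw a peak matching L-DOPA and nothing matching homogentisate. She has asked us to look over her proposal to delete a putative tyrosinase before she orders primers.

The primers should wait, because Wednesday's sample cannot exclude homogentisate (HGA). Harvesting during rapid darkening sounds sensible, but colour lags behind this precursor, probably because its oxidation products go on polymerizing after the free compound is spent. The informative sample was Tuesday's. Her L-DOPA peak does not settle the matter either, since unpigmented cultures can contain L-DOPA too.

She should regrow the strain and harvest as soon as any tan appears, with flanking samples no more than 12 h apart. That timing comes largely from a single *Aeromonas* strain, and the flanking samples will show whether it suits hers. She should spin out the cells, add 100 µL of glacial acetic acid per mL of supernatant, spin again and store at −20°C. She can then look for HGA at 290 nm and confirm any peak by spiking with standard.

If HGA appears, the better first target is *hppD*, which encodes the enzyme that forms it. Deletion should remove both HGA and colour, and complementation should restore both.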